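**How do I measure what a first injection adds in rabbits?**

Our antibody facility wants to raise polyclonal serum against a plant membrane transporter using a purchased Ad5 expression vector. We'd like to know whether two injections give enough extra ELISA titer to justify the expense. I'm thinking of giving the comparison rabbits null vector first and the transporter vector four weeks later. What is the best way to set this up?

Use buffer followed by transporter vector as your main comparison. In mice, a preceding Ad5 injection usually reduces antibodies to the later insert, inflating the apparent advantage of two doses. Reports from different labs are mixed, with occasional increases, so test that risk in your rabbits.

Keep your two groups, and add buffer-first and buffer-only animals. Titer sera two weeks after the second injection and at harvest. Null-first versus buffer-first, tested two-sided, reveals the vector's effect. Choose your schedule from two real doses versus buffer-first.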